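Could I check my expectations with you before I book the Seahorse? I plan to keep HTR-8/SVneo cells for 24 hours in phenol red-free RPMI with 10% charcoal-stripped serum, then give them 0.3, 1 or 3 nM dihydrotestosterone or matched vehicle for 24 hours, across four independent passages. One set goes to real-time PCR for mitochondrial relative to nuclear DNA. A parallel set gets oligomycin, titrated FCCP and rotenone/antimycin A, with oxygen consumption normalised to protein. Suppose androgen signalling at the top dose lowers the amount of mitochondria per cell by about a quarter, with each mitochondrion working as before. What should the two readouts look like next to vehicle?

Toxicity could lower respiration, but 3 nM dihydrotestosterone is near physiological and far below the micromolar concentrations usually associated with nonspecific damage. Solvent and stripped serum are shared with controls. Cell loss would also largely cancel in both normalisations, so mimicking this effect would require many injured cells to remain attached, which is unlikely.

Protein normalisation could hide the change if protein per cell also fell by a quarter. Mitochondria contribute only roughly a tenth of cell protein, however, so their loss shifts the denominator by just a few percent. Residual serum protein could dilute the difference, but routine washing into serum-free assay medium removes most of it.

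Oligomycin can depress the subsequent FCCP response, and excess FCCP inhibits respiration. With titration and identical injections, neither should appreciably distort the comparison.

At 3 nM, both readouts should therefore fall. Mitochondrial relative to nuclear DNA should be about 0.75 of vehicle, a ΔCt shift of roughly 0.4 cycles. After subtracting the rotenone/antimycin A residual, basal, ATP-linked, leak and maximal respiration per protein should each be about 75% of vehicle, with coupling efficiency and non-mitochondrial consumption essentially unchanged. If the remaining mitochondria instead work harder to meet ATP demand, basal respiration will fall less and spare capacity more.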